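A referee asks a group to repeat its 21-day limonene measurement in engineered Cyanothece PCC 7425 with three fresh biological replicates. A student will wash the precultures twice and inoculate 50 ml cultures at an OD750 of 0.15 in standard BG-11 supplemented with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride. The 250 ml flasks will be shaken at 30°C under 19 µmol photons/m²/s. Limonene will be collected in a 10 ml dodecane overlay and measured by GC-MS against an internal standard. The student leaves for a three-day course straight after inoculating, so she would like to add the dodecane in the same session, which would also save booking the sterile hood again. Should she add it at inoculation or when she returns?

My first concern is whether freshly washed, dilute cells will tolerate the solvent. Dodecane overlays are routine for Synechocystis and Synechococcus, and this is a different organism. But their mildness comes mainly from dodecane's extremely low water solubility, which holds here too. An OD750 of 0.15 is an ordinary inoculum, and washing shouldn't strip away the outer membrane, so I see no specific reason to require a recovery period.

Could the layer starve the culture of carbon? Ten millilitres over 50 ml is a usual proportion, carbon dioxide and oxygen both pass readily into dodecane, and the medium starts with 13.3 mM added inorganic carbon. The calcium may precipitate some carbonate, but it would do that with or without an overlay. Dilute cultures can also suffer light stress that compounds other insults, yet 19 µmol photons/m²/s is gentle, and the layer is transparent.

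I also wonder about leaving the solvent on for three weeks, since many overlay experiments last only days. Dodecane boils at about 216°C, so evaporation at 30°C should be slow, and the difference between 18 and 21 days of exposure is small.

Waiting, on the other hand, has a definite drawback. Limonene escapes readily from water, so much of whatever is made in the first three days would be lost. That may be a small share while biomass is low, but she would be reporting 18 days of collection when the referee asked for a 21-day measurement. She would also have to reopen every flask.

None of my concerns gives me a reason to delay, and I'm confident the convenient option is also the sound one. She should add the dodecane at inoculation.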